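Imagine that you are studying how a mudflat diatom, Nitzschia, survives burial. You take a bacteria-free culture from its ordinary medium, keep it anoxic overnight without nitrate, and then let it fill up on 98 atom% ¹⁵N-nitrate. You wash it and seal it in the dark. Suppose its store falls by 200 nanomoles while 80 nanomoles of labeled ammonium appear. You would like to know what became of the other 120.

The word that would stop an isotope specialist is "overnight." Some diatoms empty their store within a day, but others need more than two, and washing cleans only the outside. Your tracer may have mixed with plenty of old nitrate. Both kinds become ammonium, yet you counted only the labeled kind.

So go back to the cells you froze at time zero, after washing. Extract at least three replicates by freezing and thawing, subtract the nitrate in adhering water, and measure both ¹⁵N-nitrate and total nitrate. Call their ratio f. Your yield is the excess label gained by the product, divided by f times the nitrate consumed.

If f were one half, you would have 80 divided by 100, or 80%. Two thirds of your missing nitrogen would have been ammonium all along.

Please don't borrow my one half. Such values are possible, but the evidence is thin, so measure each batch. Confirm that no outside nitrate enters to shift f, correct nitrite and gas too, and only then ask what is left.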